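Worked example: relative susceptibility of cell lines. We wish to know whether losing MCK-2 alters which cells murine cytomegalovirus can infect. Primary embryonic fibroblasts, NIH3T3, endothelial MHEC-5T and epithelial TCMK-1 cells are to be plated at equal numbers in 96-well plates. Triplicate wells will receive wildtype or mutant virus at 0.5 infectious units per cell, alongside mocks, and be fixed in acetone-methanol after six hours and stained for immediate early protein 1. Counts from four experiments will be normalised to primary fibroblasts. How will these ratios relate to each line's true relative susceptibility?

An IE1-positive nucleus at six hours tells you that virus has entered, delivered its genome and begun gene expression. It cannot reveal a later defect in replication or spread. That would matter if you were asking about virus yield, but you are asking which cells become infected, and MCK-2 acts in a gH/gL entry complex. The early readout suits that question and keeps secondary spread from confounding it. A line that expressed IE1 unusually slowly could be undercounted, but IE1 normally appears within the first few hours, and a delay intrinsic to the line would affect both viruses.

The dose introduces a little nonlinearity. At 0.5 infectious units per cell, assuming the titre applies to your primary fibroblasts, about 39% should be infected. A line half as susceptible would give about 22%, for a ratio of 0.56 rather than 0.50. This modest compression preserves the ranking and becomes important mainly for lines much more susceptible than fibroblasts. You can remove it by converting each positive fraction, f, to −ln(1 − f) before normalising.

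Your ratios should therefore be good estimates of each line's relative susceptibility to initial infection under these conditions. Normalising each virus to its own fibroblast count largely cancels differences in inoculum, so a changed ratio in the mutant indicates altered cell preference relative to fibroblasts, while matching ratios indicate no detectable change among these lines.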